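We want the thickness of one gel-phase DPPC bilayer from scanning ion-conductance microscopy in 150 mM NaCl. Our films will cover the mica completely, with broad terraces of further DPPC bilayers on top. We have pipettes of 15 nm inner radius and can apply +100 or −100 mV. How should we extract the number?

An indirect reading can mislead when the things compared differ in another way that affects it. Stride length, for example, can rank mice backwards for strength, probably because the more pain-sensitive animals walk guardedly.

Here the candidate is charge. Pipette standoff tops out near neutrality and decreases for either sign, so a lipid-to-mica step stays distorted even after averaging polarities. The difference between those scans measures charge contrast.

You have no such contrast, because the top and foot of every step are both DPPC. Their standoffs are equal and cancel. Scan at either bias, level the image on one terrace, and take the spacing between adjacent peaks in the height histogram as your thickness.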